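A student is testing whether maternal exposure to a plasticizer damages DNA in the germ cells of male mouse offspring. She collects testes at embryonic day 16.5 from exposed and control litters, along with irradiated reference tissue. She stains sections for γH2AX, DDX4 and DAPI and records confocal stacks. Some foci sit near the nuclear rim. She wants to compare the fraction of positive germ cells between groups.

**Question 1. What would be wrong with a quick analysis that rejected the rim foci as artifacts?**

It would throw away valid signal and could underestimate damage. Suspicion of such staining comes from spermatids, whose developing acrosome presses against the nucleus and may cross-react with anti-γH2AX. These testes were collected before birth. Their germ cells are prospermatogonia, which have no acrosomes, so that explanation cannot apply.

**Question 2. How should she obtain and verify her result?**

She should follow ordinary nuclear scoring. First, she codes the images and identifies germ cells by DDX4. Second, she draws the full DAPI boundary of each nucleus, including the rim. Third, she examines single planes and orthogonal views to establish that each focus lies inside that boundary. Fourth, she calibrates a threshold on control and irradiated tissue, with twice the nucleoplasmic background over two planes as a starting value. Fifth, she applies it uniformly and calculates the positive fraction for each fetus. Sixth, she compares groups with the litter as the experimental unit, because the mothers received the treatment. Finally, she tests any difference with an independent γH2AX antibody and a direct assay of breaks, such as TUNEL.

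**Question 3. Would anything change if she later scored spermatids in adult offspring?**

She would then need to look for acrosomal overlap herself. The proposed cross-reaction has little evidence behind it, and some laboratories see no such signal in round spermatids. Leaving out the primary antibody would not help, because wanted and unwanted binding vanish together. Bright sex bodies would prove only that the antibody detects its target.

She would survey normal adult tubules with an acrosome marker and remove the marked region, widened for optical blur, only at stages where γH2AX follows it. She would also match elongating spermatids by step, since authentic γH2AX appears at roughly steps 9–12. Her fetal sections need none of these additions.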